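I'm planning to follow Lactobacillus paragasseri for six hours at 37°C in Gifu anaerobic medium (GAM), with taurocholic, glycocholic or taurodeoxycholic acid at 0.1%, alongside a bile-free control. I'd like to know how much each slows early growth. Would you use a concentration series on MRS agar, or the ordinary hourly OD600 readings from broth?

Best answer: Repeatedly sampling a supplemented broth depends on its staying fluid, because a medium that sets no longer gives representative aliquots. Your design resembles one where that can happen: GAM with 0.1% glycodeoxycholic acid has been reported to solidify gradually, for reasons unknown, so that compound is used at 0.05%.

However, it isn't on your list. Taurodeoxycholic acid has a similar name and the same deoxycholate core, but it can be followed in GAM at 0.1%, as can your other two.

Use the broth, since agar would give you an inhibitory concentration after days and say little about early growth. Keep all three at 0.1% and read hourly. Subtract the blanks, divide each treated value by the control at that hour, and multiply by 100 to report relative turbidity.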